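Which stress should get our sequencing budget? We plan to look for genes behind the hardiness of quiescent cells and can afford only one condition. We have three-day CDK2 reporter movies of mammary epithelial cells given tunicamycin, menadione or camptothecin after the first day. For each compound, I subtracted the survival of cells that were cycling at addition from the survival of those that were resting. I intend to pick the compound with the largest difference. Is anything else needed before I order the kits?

Redo the ranking first, because it could discard your best condition. Depending on the stress, anywhere from a minority to nearly all cycling cells become quiescent after dosing. If a fraction f does so and becomes fully protected, your subtraction returns (1 − f) times the real advantage. A 60-point advantage with 90% switching would read as 6, losing to a 20-point advantage with 25% switching, which would read as 15.

Trace CDK2 after addition, daughters included. Sort lineages into those resting at dosing, those that subsequently shut CDK2 down, and those that stayed active. For each compound, tabulate the shares and draw three Kaplan–Meier curves. Rank by how far the two quiescent classes outlast the persistent one.

Early deaths land in the persistent class by default, so confirm the ranking among cells alive and classified at a fixed time after most switching. Disregard dips just before death.

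Before buying kits, test your winner on wild-type and p21-null cells, with vehicle controls. The nulls lack spontaneous quiescence and should suffer more, although p21's other functions make this supporting evidence only.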